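I would have blamed peroxide loss for the misshapen petal cells of iodide-treated Arabidopsis, since removing peroxide is what the iodide is for. But days of treatment also push the superoxide signal up, and nobody knows how. Either oxidant might explain the shapes, and a peroxide stain tells only half the story.

My yeast reading has a similar twist. Guanidine inhibits the chaperone Hsp104, but a dose tolerated at 30°C can halt growth at room temperature, perhaps by disturbing sterol production. Someone could easily infer that cool cells require Hsp104.

The chemistry is unrelated, yet in both, hitting the intended target is no proof that the target explains the outcome.

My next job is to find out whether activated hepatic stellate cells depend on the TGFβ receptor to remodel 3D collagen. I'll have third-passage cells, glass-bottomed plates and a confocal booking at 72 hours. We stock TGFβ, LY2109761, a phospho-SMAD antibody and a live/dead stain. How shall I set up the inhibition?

I'll be reading a target's role from a chemical's effect, so anything else it disturbs gets folded into my answer. Phospho-SMAD would be my peroxide stain, confirming only what I intended. A borrowed dose would be like guanidine carried to a new temperature. The yeast at least look sick, whereas my cells might look fine while the drug kept them remodeling. I'd then call their activation self-sustaining.

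Dermal fibroblasts set exactly that trap. LY2109761 curbs their remodeling near 2 µM but triggers it at 20 µM, without TGFβ, SMAD activity or toxicity. MEK–ERK is involved, probably through an unintended target. I can't assume that stellate cells rebound, or that they would turn at the same dose.

I'll therefore measure remodeling at 0.25, 0.74, 2.2, 6.7 and 20 µM, both alone and 90 minutes ahead of TGFβ, holding DMSO at 0.2%. I'll add phospho-ERK and total ERK to the blot, then pick the lowest harmless dose that suppresses SMAD and remodeling without lifting ERK activity.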